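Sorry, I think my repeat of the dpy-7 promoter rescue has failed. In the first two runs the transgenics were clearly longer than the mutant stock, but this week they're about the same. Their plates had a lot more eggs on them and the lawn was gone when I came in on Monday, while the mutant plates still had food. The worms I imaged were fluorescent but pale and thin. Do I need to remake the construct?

No, keep the construct. Your transgenics almost certainly starved: the lawn was gone, and pale, thin worms are typical of running out of food. Starvation stunts growth enough to hide a rescue, especially against mutants that were still feeding. The fluorescence shows that the array is still there, and your first two runs still stand.

Move some fluorescent worms to fresh plates and grow them with plenty of food for two or three generations, since starvation can affect descendants too. Maintain the mutant stock and N2 alongside them at 20°C.

For the repeat, let five to ten adults lay for two to three hours, then remove them, aiming for about 50 eggs per plate. Move L4s to fresh lawns and image about 30 per group at the same age as before. Include nonfluorescent siblings from the transgenic plates, which are your best control because they share the same food. The extra eggs may mean that the rescue also improves fertility, so start those plates with fewer worms and set up spares before a weekend.

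Record this run as excluded because of starvation. If well-fed carriers turn out no longer than their siblings, the array may have changed or become silenced, so thaw an earlier stock or test another line before reinjecting the same plasmid.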